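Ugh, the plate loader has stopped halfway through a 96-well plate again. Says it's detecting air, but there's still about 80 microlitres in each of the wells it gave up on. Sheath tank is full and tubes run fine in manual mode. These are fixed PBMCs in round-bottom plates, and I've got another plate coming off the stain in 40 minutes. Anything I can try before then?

With tubes running fine, my best bet is a bubble, partial clog or loose fitting in the loader's own sample path. Pause the run, save the data and note the last good well, then try these in order.

1. Check the requested volume first, as it takes seconds. The sample volume plus dead volume and any extra the loader draws may exceed what's available. Top up a failed well to 200 µl with buffer and retry. If that works, top up the rest and keep the mixing volume below half the well volume, since overmixing pulls in air.
2. Prime the loader two or three times while watching its tubing and syringe, if visible. Bubbles that keep returning suggest a leak, so reseat the probe and sample line fittings finger-tight. Check any separate wash bottle too.
3. If little liquid moves, run the loader's cleaning cycle with the approved cleaner, usually 10% bleach, followed by plenty of water. Allow about ten minutes. Fixed cells can clump, and a blockage can trigger an air warning.
4. Reseat the plate, confirm that the round-bottom plate definition is selected and check that the probe is straight. A probe sitting too high draws air with liquid still in the well.
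5. Test 200 µl of beads or buffer in the first, middle and last wells of a spare plate. Failure in one region suggests alignment, while failure everywhere suggests a remaining leak or blockage.

If it isn't working after 25 minutes, transfer the remaining samples to tubes, make them up to about 250 µl and run them manually. The next plate can wait once fixed and washed, sealed in the dark at 4°C, generally overnight if necessary. Resuspend it well and filter any clumpy samples before loading.

Check the time plots of the last few completed wells for gaps. Since this keeps happening, send the error log to the engineer and ask about the syringe seal, valve and bubble sensor.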